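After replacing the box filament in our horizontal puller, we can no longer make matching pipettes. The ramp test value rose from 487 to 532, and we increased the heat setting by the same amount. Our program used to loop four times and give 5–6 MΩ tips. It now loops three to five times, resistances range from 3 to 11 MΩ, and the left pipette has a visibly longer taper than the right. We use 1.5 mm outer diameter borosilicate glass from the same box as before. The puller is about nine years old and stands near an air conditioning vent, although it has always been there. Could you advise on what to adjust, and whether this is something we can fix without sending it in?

This is most likely filament misalignment, which you can fix yourself. The higher ramp value is plausible for a new filament. Work through these in order:

1. With the puller off and cool, centre the filament over the air jet, which should sit 2–3 mm below it. Unequal tapers usually mean a sideways offset.
2. Check that the box is square, its clamps are snug and the glass passes through its centre. Replace it if distorted.
3. Pull pairs, nudging the filament sideways until the tapers match.
4. Repeat the ramp test and set heat near that value. Find the velocity range giving four loops and use its midpoint.
5. If looping still varies, refresh the desiccant and shield against the vent.

If tapers remain unequal, ask the manufacturer about adjusting cable tension before shipping it.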